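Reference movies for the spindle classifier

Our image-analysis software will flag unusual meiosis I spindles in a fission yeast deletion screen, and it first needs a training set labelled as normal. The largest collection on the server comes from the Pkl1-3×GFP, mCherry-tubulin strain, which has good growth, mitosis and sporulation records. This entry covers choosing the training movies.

1. Train on zygotes with untagged Pkl1. Despite clean records, expect the fusion to shorten meiotic metaphase spindles, prolong metaphase and cause near-universal anaphase protrusions, which the software would learn as normal.
2. Film both strains through spindle breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I, to distinguish medium from division effects.
3. Compare assembly, metaphase and anaphase separately, inspecting for protrusions, because length traces and spore counts miss them.
4. Admit tagged frames only from matching phases, probably assembly. Recheck every new construct, because few have been characterized.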